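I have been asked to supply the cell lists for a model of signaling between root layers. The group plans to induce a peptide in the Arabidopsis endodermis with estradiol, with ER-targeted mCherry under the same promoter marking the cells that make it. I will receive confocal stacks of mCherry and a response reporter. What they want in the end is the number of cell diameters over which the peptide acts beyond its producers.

Ordinarily I would call every red cell a producer, but induced ER-mCherry leaves a weak nuclear and cytoplasmic halo in neighbors. I could mislabel responding cells as producers and underestimate the peptide's range. Mobile free mCherry is a plausible cause, though unproven.

I need ER-targeted CFP under that promoter, in a line where it induces clearly, plus wild-type images at matching settings. CFP is detected only in source cells, although very weak expression could escape it. I will count only cells with clear ER signal above wild type, and measure distances from that edge.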